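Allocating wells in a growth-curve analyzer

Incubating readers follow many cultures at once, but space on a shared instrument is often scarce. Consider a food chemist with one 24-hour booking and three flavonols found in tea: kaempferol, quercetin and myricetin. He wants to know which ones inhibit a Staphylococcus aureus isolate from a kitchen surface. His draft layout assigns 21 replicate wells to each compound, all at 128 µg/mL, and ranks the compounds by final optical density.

Those 21 wells are better spent on triplicates of seven concentrations, doubling from 8 to 512 µg/mL. Replication cannot reveal activity at a dose that was never tested.

For some flavonols, the effective band is so narrow that two to four times the minimum inhibitory concentration (MIC) merely delays growth, and cultures catch up by morning. Others act only at higher doses, and myricetin can kill without recovery. A ranking at one concentration could therefore put the most potent compound last.

Keep solvent uniform, reserve wells for controls and cell-free blanks, and collect OD600 hourly. Examine every blank-corrected curve, advancing a compound if any dose roughly halves growth relative to the solvent control. Extend the series downward if its lowest dose inhibits. Quote the lowest concentration that consistently blocks growth alongside any higher ones that fail. Only growth across the complete series warrants "MIC > 512 µg/mL."

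Such bands rest on little evidence, and the same compound behaves differently between laboratories. Verify any you see with a fresh series against your own isolate.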